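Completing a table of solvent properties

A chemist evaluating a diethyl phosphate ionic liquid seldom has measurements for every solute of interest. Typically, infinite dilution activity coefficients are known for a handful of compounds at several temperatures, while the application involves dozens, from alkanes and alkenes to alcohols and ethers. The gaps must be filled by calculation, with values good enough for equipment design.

COSMO-RS offers several computational levels, and it is natural to trust the most elaborate. In these liquids, however, raising the level shifts the bias without dependably reducing it. The probable reason is that the interaction model limits accuracy more than the quantum chemistry does.

The decision that matters most is to match the level to the solute family. For hydrocarbons, the cheapest level, BP-SVP-AM1, generally agrees best with experiment, although its values are too small. BP-TZVP gives smaller values again. BP-TZVPD-FINE exaggerates alkane values by about a factor of ten, and those of cycloalkanes and alkenes severalfold, yet it is usually the most accurate for alcohols, ketones and ethers.

1. Adopt BP-SVP-AM1 initially for hydrocarbons or a mixed set. Adopt FINE for a set containing only alcohols, ketones and ethers.
2. Build every solute and ion at the level its parametrization expects. For BP-SVP-AM1, optimize with AM1 and then run a BP/SVP COSMO single point.
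3. Where the ions are modeled as separate components, multiply γ∞ by 0.5 to obtain the experimental ion-pair basis, unless the software makes this conversion.
4. Run all three levels for any solutes measured in your liquid or one sharing its anion. Find each family's mean and root mean square of ln(predicted/measured), and select the level with the lowest root mean square. Percentage errors reward underestimation, and rank correlations can look excellent even when magnitudes are badly wrong.
5. Compare calculated and measured slopes of ln γ∞ against 1/T, since even the sign can be wrong.
6. Use measurements wherever they exist, and test the design against the remaining bias. An error of about twofold is ordinary even at the best level.

This guidance has a narrow basis in pyrrolidinium and morpholinium salts, and results from different laboratories are mixed, so confirm it through step 4. Treat it as a first guess for other cations, and benchmark afresh for another anion or parametrization release. When only a ranking of diverse solutes is needed, the level matters little.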